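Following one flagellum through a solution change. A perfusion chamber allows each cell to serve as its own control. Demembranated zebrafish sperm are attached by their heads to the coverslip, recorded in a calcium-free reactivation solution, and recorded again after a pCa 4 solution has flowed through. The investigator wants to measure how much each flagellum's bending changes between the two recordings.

Choose the ATP concentration in the calcium solution before attempting any paired recordings. Adjusting it until the first recording looks lively favors high ATP, which makes flagella faster while reducing the number that beat. Calcium strengthens that loss, and at pCa 4 a concentration of 150–200 µM can leave none moving. A halt after perfusion could then be mistaken for an effect of calcium alone.

1. Mix a base of 30 mM HEPES-NaOH (pH 7.2), 5 mM MgSO₄, 50 mM potassium acetate, 1 mM DTT and 0.5% NP-40.
2. Dilute sperm into 20 volumes of base with 0.1 mM EGTA. Store this suspension on ice for no more than an hour.
3. For pilot chambers, dilute aliquots into 10 volumes of base with 50, 100, 150 or 200 µM ATP. Prepare each with 0.1 mM EGTA and, separately, with 0.1 mM CaCl₂. Always include 50 µM ADP, which makes frequency less variable.
4. Score the proportion beating apart from frequency. Select the concentration with the most steadily beating cells in calcium, likely around 50 µM.
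5. Put that ATP concentration and 50 µM ADP in both reservoirs. Film in EGTA at about 100 frames per second, exchange the solution completely, stop the flow and film again.
6. Trace at least five frames spanning a cycle in each recording. Fit pooled tangent angles to θ(s) = κs + b, where s is arc length, and compare |κ| before and after. Skewed residuals call for separate regional fits.
7. Report the proportion beating in each solution. Normal cells should become slower and more asymmetric in calcium.

The ATP boundary rests on little evidence and its mechanism is unknown, so rerun the pilot for any new buffer or species. The frequencies obtained are well below those of living sperm.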